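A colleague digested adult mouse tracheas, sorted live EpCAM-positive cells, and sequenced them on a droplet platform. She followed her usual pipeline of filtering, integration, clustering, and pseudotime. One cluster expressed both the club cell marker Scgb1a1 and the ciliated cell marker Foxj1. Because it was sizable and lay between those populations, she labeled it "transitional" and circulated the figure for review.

That label could present two attached cells as one cell changing identity. Club and ciliated cells are neighbors, and junctions that survive digestion can lift estimated epithelial doublet rates to roughly 30%, sorted or not. The platform's quoted rate covers only random co-capture, so the cluster's size is no defense. Pseudotime would put pairs in the middle too.

She should recluster each sample before integration and score cell cycle to protect proliferating cells. The key comparison is a synthetic doublet, made by averaging the mean normalized club and ciliated profiles. Does it correlate with her cluster at 0.99 or higher, beating each parent alone?

She should also look for UMI and gene counts above both parents, an absence of distinctive markers, and concentrated DoubletFinder calls (20% expected, pN = 0.25, pK swept per sample). Meeting all four working criteria warrants removal as putative doublets.

Club cells can produce ciliated cells, so a real transition is possible. Ordinary counts or unique markers would justify keeping the cluster, with staining to confirm co-expression within cells.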